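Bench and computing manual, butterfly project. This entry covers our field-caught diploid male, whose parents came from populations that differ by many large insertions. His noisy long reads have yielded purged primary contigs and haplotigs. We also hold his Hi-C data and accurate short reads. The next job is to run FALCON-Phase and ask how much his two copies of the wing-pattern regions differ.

Large insertions matter here because a haplotig ending inside one cannot align to its tip. FALCON-Phase's default placement drops such ends, potentially tens of megabases overall.

1. Edit the placement script to report every placed haplotig from zero to its full length, keeping the aligned primary location. Mincing then preserves the ends.
2. Run Merqury before and after phasing, pooling both phases. Missing half-depth k-mers should hardly increase, which demonstrates retention but not correct positioning.
3. Compare unzip-style haplotigs with the phased primaries, since pseudohaplotypes fill missing stretches with primary sequence and hide differences.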